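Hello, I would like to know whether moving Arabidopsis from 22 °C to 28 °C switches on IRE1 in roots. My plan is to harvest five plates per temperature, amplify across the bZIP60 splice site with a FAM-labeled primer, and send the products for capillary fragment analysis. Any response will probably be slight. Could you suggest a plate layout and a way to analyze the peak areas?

Reserve wells for genomic DNA, because your conclusion will rest on them. This assay gives a faint peak at the spliced position even from DNA that was never transcribed. Counting all of it would inflate a slight response and could make your 22 °C roots look active.

Alongside the ten samples, amplify several replicates of fresh genomic DNA matched to their unspliced template input, a no-template reaction, and a DTT-treated positive control. Add IRE1 double mutant cDNA if you have it. Ask the facility to keep everything in one run.

If the no-template well has the peak, clean up and start again. If it is clean, set a threshold at the genomic DNA mean plus three standard deviations, and list uncorrected signals below that as "not detected above background." Subtract the mean from the others, provided the replicates are stable. The mutant should correct to roughly zero. Avoid percentages unless dilutions show both peaks are linear, since the unspliced one will probably saturate.

Conclude that warming activates IRE1 if the 28 °C roots clear the threshold and exceed the 22 °C roots.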